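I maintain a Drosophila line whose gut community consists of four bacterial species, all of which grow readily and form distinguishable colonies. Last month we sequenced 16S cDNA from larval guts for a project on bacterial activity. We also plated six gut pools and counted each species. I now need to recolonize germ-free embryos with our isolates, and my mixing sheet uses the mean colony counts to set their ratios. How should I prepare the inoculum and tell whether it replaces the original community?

The thing to establish is where your ratios came from. Recipes can go wrong when RNA read shares are treated as cell shares. A species rich in ribosomes looks more numerous than it is, and oversupplying it can leave larvae surviving less well than they would without bacteria. That is why DNA is the default whenever a 16S survey supplies the proportions.

Your sheet uses colony counts, and all four members grow on your plates. The cDNA reads never enter the calculation, so keep the sheet as it is and work through the ordinary procedure.

1. Calculate each species' share as its mean count per gut divided by the sum of the four means. Since you are omitting no members, rescaling will not inflate the leader.
2. Choose the overall dose from plate counts of food in your normal rearing vials.
3. Culture each isolate alone, wash it into nutrient-free buffer, and adjust all four suspensions to equal colony-forming units per millilitre.
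4. Multiply each share by the final volume you need, and combine those volumes.
5. Set up several vials of sterilized embryos for each of three treatments: your mixture, the line's natural community and buffer alone.
6. Record survival and weight, with the vial as the replicate. Normal hatching is not enough to show success. Falling short of the natural community may reflect a missing benefit, whereas surviving less well than the buffer group points to harm.
7. Plate survivors' guts and compare their composition with your original counts, since starting ratios can persist. Should growth disappoint, reduce the most abundant member before trying other strains.

Evidence on how well designed mixtures substitute for natural ones is thin and differs between labs. Confirm through those controls that yours works before adopting it for routine rearing.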